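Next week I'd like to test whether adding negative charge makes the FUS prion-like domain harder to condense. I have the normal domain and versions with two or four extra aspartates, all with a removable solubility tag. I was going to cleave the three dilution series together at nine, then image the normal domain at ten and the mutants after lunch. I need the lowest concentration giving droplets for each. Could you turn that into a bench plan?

The biggest change is to image all three proteins 12 hours after adding protease. This domain can stay clear for approximately 10 hours following tag removal and then form droplets, so both of your slots risk scoring samples as negative before they condense. Reading the mutants later than the normal domain would also confuse the effect of charge with the effect of time.

During the afternoon, concentrate the tagged proteins in 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA. Let the mutant series reach about 300 µM in case they interact weakly.

Move your nine o'clock start to the evening. Add protease to 1 µM, fill the chambers and seal each immediately to keep it from drying and becoming more concentrated. Offset the three series by the time it takes to image one. Confirm cleavage on a reserved portion about 30 minutes in, and leave the chambers at 20°C.

At nine the next morning, image them in the same order, and give each protein's lowest droplet-containing concentration as its apparent 12-hour threshold.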